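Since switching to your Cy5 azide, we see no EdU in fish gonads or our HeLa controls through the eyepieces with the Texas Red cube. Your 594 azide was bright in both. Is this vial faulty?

The vial is probably fine, and the likeliest problem is how you're viewing it. Cy5 absorbs near 650 nm and emits near 670 nm, so a Texas Red cube, which suits the 594 dye, barely excites it. Your eyes are also very insensitive to far-red light, so even a good stain can look blank through the eyepieces with the correct cube.

Take your existing HeLa slide, focus using DAPI, and image it with a camera and a Cy5 filter set, or on a confocal with a 633 or 640 nm laser and detection around 660 to 720 nm. Start at a few hundred milliseconds on a camera, alongside a no-EdU control if you have one. Use a monochrome camera, since color cameras often block far-red light, and check that your lamp or LED covers the red. If you see bright nuclei in a subset of cells, your gonad samples are worth imaging as they are, provided they've been kept cold and dark.

If HeLa is still blank with the right optics, run the Cy5 and 594 azides side by side on EdU-labeled coverslips, using the same reaction mix with freshly made ascorbate or buffer additive. If both fail, suspect the reaction or the EdU labeling. If only Cy5 fails, check its dilution, and confirm that the microscope can see another far-red sample. If those are fine, request a replacement and give the lot number.

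If you need to score by eye or have no far-red channel, go back to the 594 azide.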